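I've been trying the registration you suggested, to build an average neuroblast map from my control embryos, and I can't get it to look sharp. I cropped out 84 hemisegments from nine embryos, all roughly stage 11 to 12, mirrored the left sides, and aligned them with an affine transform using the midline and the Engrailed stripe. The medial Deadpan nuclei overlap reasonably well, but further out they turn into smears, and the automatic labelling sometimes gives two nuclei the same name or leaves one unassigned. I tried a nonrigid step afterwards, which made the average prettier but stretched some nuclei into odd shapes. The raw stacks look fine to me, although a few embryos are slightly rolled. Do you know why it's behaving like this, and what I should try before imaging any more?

My best bet is that your landmarks don't constrain the lateral part of the hemisegment. The midline and one Engrailed stripe fix position and orientation, but say little about width or curvature, so errors grow as you move outwards. Roll makes this worse by foreshortening one side, which you then mirror onto the other. The affine alignment I suggested can't correct that curvature, and the nonrigid step is probably hiding the mismatch by distorting nuclei, so drop it for now.

The other likely contributor is stage. Between stages 11 and 12, the last neuroblasts are arriving and germ band retraction changes the segment's shape. If you pooled thoracic and abdominal segments, give them separate maps, since the thorax has about 30 neuroblasts per hemisegment against 27. One of its extras, provisionally called NB3-4, sits where abdominal NB3-3 does, with thoracic NB3-3 one place further out, so a shared map will blur and mislabel them.

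To tell these apart, plot nuclear centres coloured by embryo, original side, stage and segment. If left and right separate laterally in the rolled embryos, roll is responsible. If the points separate by stage or segment, split the groups. Also average a few abdominal hemisegments from your best unrolled embryo. If even that smears, suspect the landmarks or natural variation.

Then go back to the uncropped stacks, check the voxel dimensions, and rotate each in 3D until the left and right neuroblast layers are level. Keep one narrow stage and comparable segments, such as A1 to A5. Refit using the neighbouring Engrailed stripe as well and a lateral anchor, such as the outermost Engrailed-positive neuroblast. Build the map from nuclear coordinates, showing each neuroblast as a mean position with its spread and weighting embryos equally, since even well-aligned nuclei vary enough to blur an intensity average.

The duplicate names suggest that each nucleus independently takes its nearest label. Use one-to-one matching, such as SciPy's linear_sum_assignment, allowing no match beyond about one nuclear diameter, and test it on ten hand-labelled hemisegments. Some blanks will be correct because a cell hasn't yet delaminated.

Only image more if too few stage-matched embryos remain or lateral identities stay ambiguous, in which case add Eagle as an anchor. For the thorax, include Msh, since NB3-3 and NB3-4 both express Eagle but only NB3-4 has Msh.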